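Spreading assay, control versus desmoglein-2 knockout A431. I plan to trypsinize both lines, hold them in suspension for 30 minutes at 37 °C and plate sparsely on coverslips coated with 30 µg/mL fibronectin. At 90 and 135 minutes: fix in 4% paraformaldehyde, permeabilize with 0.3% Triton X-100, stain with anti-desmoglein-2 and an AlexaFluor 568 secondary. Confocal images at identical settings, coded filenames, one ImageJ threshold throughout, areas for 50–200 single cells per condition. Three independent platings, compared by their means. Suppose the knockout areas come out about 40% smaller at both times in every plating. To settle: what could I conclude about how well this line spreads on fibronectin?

Follow a cell through your protocol. Trypsin strips some of its surface proteins, it rounds up and recovers for 30 minutes, and then its integrins engage fibronectin and it pushes out a thin lamella. The lines might recover at different rates, but they get the same treatment, and by 90 to 135 minutes both have had ample time to attach and spread. A 40% gap that stays unchanged between those times is unlikely to be just a recovery lag. Single cells also have no neighbours to crowd them, so the state you fix is the one you want.

The difficulty comes at staining. The only label the cell receives is an antibody against desmoglein-2. A control cell binds it and becomes visible, although even its thin edge may be faint. A knockout cell has nothing to bind, so it shows only autofluorescence and nonspecific staining, strongest in the thick cell body and weakest in the lamella. One threshold will therefore trace much of a control cell but only the centre of a knockout, or miss it altogether.

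That effect is easily large enough. A 40% loss of area requires only about a 23% loss of radius, or roughly 3.5 µm from the rim of a cell 30 µm across. It would recur at both times and in every plating, and identical settings and coded filenames would not remove it.

You could therefore conclude nothing about spreading from this result, because equally spread knockouts would be expected to measure smaller. Outline the cells with something independent of desmoglein-2, such as phalloidin in another channel or a whole-cell stain, and check the masks against transmitted-light images in both lines. Keep the antibody only to confirm the knockout. If the gap survives that measurement, you can say that this line spreads less on fibronectin at these times.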